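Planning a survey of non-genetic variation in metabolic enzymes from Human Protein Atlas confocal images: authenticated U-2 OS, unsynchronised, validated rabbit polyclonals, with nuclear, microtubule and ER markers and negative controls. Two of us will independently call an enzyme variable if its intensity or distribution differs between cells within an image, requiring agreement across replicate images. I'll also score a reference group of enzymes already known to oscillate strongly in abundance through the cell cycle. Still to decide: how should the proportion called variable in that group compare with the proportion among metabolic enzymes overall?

Each image is a snapshot of cells fixed at different points in the cell cycle. In an unsynchronised U-2 OS culture, a field will usually contain a mixture of G1, S and G2 cells, so a protein whose abundance oscillates strongly appears bright in some cells and dim in their neighbours. Change over time becomes variation between cells, which is exactly what we are scoring. The compartment markers and negative controls help separate this from damaged cells and background staining.

Could genetically different subclones produce the same appearance? U-2 OS is chromosomally unstable, so some genetic diversity will be present. To erase the contrast between our groups, however, subclones would have to cause conspicuous differences in a large share of all enzymes, and be common enough to recur across replicate fields. Gaining or losing one gene copy typically shifts expression by roughly 1.5- to 2-fold at most, often less at the protein level, which is modest for a call made by eye. Mutations that abolish a particular enzyme will be rare. Both groups are also scored in the same line, so any such background is shared. It might explain an occasional hit, but it will not change this comparison.

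The proportion called variable should therefore be clearly higher in the reference group than among metabolic enzymes overall. The overall set includes many stably expressed enzymes, whereas every reference enzyme has a known reason to differ between cells. We should not expect 100%, because a brief peak may be missed in a small field, weak staining can hide differences, and requiring agreement between scorers and images is conservative.

We will mix the reference enzymes in with the rest for scoring and report both proportions with confidence intervals. The reference proportion will serve as a positive control and a rough measure of our sensitivity to strong variation.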